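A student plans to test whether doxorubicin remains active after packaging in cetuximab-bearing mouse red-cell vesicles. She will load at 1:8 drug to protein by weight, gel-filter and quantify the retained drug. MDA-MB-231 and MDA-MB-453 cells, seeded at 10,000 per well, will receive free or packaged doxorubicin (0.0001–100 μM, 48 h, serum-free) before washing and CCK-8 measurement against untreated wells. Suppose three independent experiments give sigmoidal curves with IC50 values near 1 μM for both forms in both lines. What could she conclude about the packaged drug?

Whether the carrier could explain the killing depends on how much is present at the IC50. Doxorubicin at 1 μM is about 0.55 μg/mL. At 1:8 loading, that brings roughly 4 to 5 μg/mL of vesicle protein, or about 20 μg/mL if only a quarter of the drug is retained. Red-cell membrane should be essentially harmless at those levels. The top dose carries at least 400 μg/mL and could have effects of its own, but it lies a hundredfold above the midpoint.

Cetuximab is only a fraction of that protein. It could occupy much of the EGFR, but MDA-MB-231 has activating mutations downstream of the receptor, and MDA-MB-453 expresses very little of it. No immune effectors or complement are present. Carrier toxicity would have to halve viability in both lines, coincidentally at the same dose as free drug, which is unlikely. Empty vesicles would confirm this.

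Timing sets a more relevant limit. Leakage and vesicle uptake can both occur over hours, whereas exposure lasts 48 hours. Drug released into the medium and drug delivered inside vesicles could therefore give the same curve. That obscures the route of entry, but either route requires active drug.

She could reasonably conclude that packaged doxorubicin remains cytotoxic and becomes available to the cells, with potency comparable to free drug under these conditions. The result would not show EGFR targeting or stable retention in the vesicles, but her question about activity requires neither.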